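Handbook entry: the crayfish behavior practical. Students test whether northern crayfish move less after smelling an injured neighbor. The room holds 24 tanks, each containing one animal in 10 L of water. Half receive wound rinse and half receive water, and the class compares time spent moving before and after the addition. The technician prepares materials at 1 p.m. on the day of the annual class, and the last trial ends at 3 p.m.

The usual approach is to kill a donor on each testing day, which over weeks wastes animals and confounds donor with day. Such projects call for one pool, frozen in daily portions. This practical ends two hours after preparation, so use fresh rinse as usual.

1. Chill one donor for ten minutes and split it along the midline. Avoid anesthetics, which could contaminate the cue.
2. Cut across both claw palms and three abdominal joints. Flush each cut face with 10 mL of water to collect 100 mL of cue.
3. Filter and dilute tenfold, since full strength is unnecessary. All cue tanks share this batch, so donor differences cannot separate them.
4. Add food odor before both five-minute observations and require 30 seconds of baseline movement, because resting animals cannot slow down.
5. Between observations, release 20 mL of cue or water within 5 cm of the animal so that it arrives promptly.
6. Calculate (after − before)/before. Results vary among labs, so confirm that cue scores fall below water scores.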